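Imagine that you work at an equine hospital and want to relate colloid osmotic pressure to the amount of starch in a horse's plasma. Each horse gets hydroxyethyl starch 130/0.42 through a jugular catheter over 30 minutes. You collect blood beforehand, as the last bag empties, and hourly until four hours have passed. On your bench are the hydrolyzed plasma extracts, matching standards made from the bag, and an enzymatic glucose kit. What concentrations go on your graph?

Measure total glucose with o-toluidine in the standards and every extract, and plot those starch concentrations, beginning with the sample taken as the bag emptied.

Why that one too? It feels like time zero, but the horse has been cutting up and clearing starch for thirty minutes. Lightly substituted material probably goes first, leaving a polymer with more hydroxyethylated units. Your kit is blind to those units, while your standards assume their share has stayed fixed.

For this product in pigs, most of the shift is over before that first tube is filled. Total-glucose readings sit around 15–30% above enzymatic ones from then until hour four. Notice that a steady gap can look just like a calibration fault. If you scale it away, you hide the change.

We cannot assume that horses share those numbers, so check. Run both assays on your extracts, and also on blank plasma that you spike on ice and process straight away. If the spike agrees while the post-infusion samples disagree, you have evidence that the starch itself changed.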